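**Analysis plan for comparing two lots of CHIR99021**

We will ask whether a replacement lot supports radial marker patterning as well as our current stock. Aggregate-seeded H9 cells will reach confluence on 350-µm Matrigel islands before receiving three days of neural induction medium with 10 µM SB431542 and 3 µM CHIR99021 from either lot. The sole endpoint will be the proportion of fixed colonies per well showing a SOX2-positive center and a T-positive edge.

Many colonies are expected to be domed, as is typical after induction at confluence. Had protrusion yield been an endpoint, we would have needed to induce before the islands filled and assess profiles from the side. Our endpoint concerns marker arrangement alone, which dense colonies usually preserve, so confluent starting cultures and immunostaining are sufficient. A scorer blinded to lot will classify each colony as patterned or unpatterned, with no exclusions for doming. We will induce at confluence and compare the lots on their per-well proportions of patterned colonies.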